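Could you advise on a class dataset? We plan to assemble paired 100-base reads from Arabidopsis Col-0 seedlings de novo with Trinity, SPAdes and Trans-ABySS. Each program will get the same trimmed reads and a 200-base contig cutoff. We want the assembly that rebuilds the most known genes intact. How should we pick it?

Unequal input is the first worry in any such contest, but your reads and cutoff are matched.

Choosing a winner can also depend on the judge. When the truth is unavailable, an indirect score supplies its own definition of quality. Without a genome, RSEM-EVAL tends to reward completeness while tolerating duplicates and misassemblies, and TransRate can rank the same candidates almost in reverse. Labs differ on how often this happens, so people in that position should check both, along with full-length recovery and redundancy.

You, however, are sequencing Col-0, which has an excellent annotated genome. You can count the very thing you want, so no indirect score has to speak for it. Do the ordinary reference-based evaluation: give rnaQUAST the three assemblies, the genome and its annotation, read off gene recovery and misassemblies, and keep the candidate with the most genes correctly rebuilt to full length.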